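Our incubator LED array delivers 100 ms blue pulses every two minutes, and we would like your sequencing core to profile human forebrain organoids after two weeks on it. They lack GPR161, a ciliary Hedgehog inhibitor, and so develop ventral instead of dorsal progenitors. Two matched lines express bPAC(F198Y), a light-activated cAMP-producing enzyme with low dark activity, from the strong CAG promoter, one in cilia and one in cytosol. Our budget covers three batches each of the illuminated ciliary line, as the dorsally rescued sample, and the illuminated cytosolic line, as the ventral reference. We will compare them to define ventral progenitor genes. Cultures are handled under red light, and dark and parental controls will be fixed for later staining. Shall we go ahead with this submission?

The comparison depends on the illuminated cytosolic line staying ventral. GPR161 normally raises cAMP, which activates protein kinase A and favours GLI repressor formation, restraining Hedgehog signalling. Making cAMP in the cilium should plausibly substitute for it. But would cAMP made in the cytosol stay out?

The ciliary base does not exclude such a small molecule. With a diffusion coefficient of even 30 square micrometres per second, it travels five micrometres in under a second. Meanwhile, bPAC stays active for seconds after each flash, and two weeks at this rate means about ten thousand flashes. Phosphodiesterases can keep modest signals local, but strong CAG expression could overwhelm them, and the cytosol is thousands of times larger than the cilium, making it an ample reservoir. Protein kinase A outside the cilium can also act on GLI. Both lines could therefore become dorsal, leaving few ventral genes to find. Even if the cytosolic line stayed ventral, its cAMP-responsive genes could be mistaken for identity genes.

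Light damage worries me less, since the LEDs are on for under 0.1% of the time, making appreciable heating unlikely. Dark activity should be limited by the F198Y variant and red-light handling. Three batches are modest, but should resolve a change as large as dorsal versus ventral fate, provided that contrast exists. The fixed controls cannot guarantee this, because neither dark nor parental organoids show what the illuminated cytosolic line became, and later staining comes after the money is spent.

I would not submit this pairing. I cannot say that cytosolic rescue is certain, but it is plausible enough to undermine the reference. Use the same six samples for the ciliary line, illuminated versus dark, which also removes differences between lines. Before sequencing, stain sibling organoids for PAX6 and NKX2.1 to confirm that the illuminated ones are dorsal and the dark ones ventral.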